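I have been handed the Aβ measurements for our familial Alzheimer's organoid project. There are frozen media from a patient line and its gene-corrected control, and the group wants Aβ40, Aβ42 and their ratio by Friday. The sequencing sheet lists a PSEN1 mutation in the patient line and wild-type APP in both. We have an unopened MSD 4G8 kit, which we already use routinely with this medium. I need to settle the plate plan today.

Could the mutation change how well the kit sees the peptide? That becomes a concern when a substitution sits inside an antibody's epitope, as Arctic does for 4G8. Then I would test both detectors on real samples, since position alone would not identify the more sensitive one, and I would question the absolute values. Here APP is wild type. Presenilin can shift how much of each peptide is made, but each still matches its calibrator. I will run our kit in duplicate at the usual dilution and report concentrations and ratios normally.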